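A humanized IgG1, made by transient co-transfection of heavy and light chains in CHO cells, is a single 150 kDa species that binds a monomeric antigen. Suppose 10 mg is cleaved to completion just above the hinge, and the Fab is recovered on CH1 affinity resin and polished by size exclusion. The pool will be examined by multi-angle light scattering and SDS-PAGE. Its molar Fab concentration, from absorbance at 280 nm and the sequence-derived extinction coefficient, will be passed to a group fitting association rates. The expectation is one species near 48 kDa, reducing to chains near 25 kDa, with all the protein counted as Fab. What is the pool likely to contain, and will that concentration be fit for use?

Complete cleavage above the hinge gives two Fabs of about 48 kDa and one Fc of about 50 kDa, so 10 mg of IgG can yield at most roughly 6.4 mg of Fab. The concentration would mislead if another protein of similar size reached the pool and was counted with it.

Fc is the first candidate, since size exclusion and light scattering would barely distinguish it from Fab. However, it lacks CH1 and passes through the affinity resin, as does the protease. Intact or partly cleaved IgG would bind, but digestion is complete, and size exclusion would remove residual traces along with aggregates.

Co-transfection raises another possibility, because excess light chain can be secreted as a dimer. At about 46 kDa, reducing to chains near 23 kDa, this would resemble Fab in both analyses. Yet the starting material is a single 150 kDa species, and light-chain dimers also lack CH1. They therefore have neither an appreciable source nor a means of capture.

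The remaining issue is whether moles of Fab represent moles of binding sites. Each Fab has one site, and hinge cleavage leaves the variable domains intact. Monovalent Fab and monomeric antigen give one-to-one binding without avidity. An extinction coefficient calculated from the Fab sequence is typically accurate to about 5 to 10%. Because the observed association rate depends on the product of the rate constant and concentration, this passes a similar, modest uncertainty into the fitted constant when Fab is the titrated partner.

The pool is expected to contain essentially pure Fab, appearing as one species near 48 kDa and reducing to light chain and the heavy-chain Fd fragment near 25 kDa. Its absorbance-derived concentration should be fit for the association analysis, and the work can proceed as planned.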